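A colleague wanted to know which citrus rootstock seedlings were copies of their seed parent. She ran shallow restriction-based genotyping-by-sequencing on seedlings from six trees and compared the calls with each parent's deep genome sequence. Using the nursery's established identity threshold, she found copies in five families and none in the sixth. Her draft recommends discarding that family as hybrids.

Discarding the sixth family could mean throwing away true copies. The draft attributes every excess mismatch to pollen, but some genotypes match even themselves poorly in shallow data. Five well-behaved relatives cannot establish the sixth tree's background error.

The family should stay unclassified until one to three aliquots of each parent's DNA have gone through the same digestion, library preparation and shallow sequencing, alongside known clones and hybrids. Subsampling the deep reads would miss variation between libraries.

She should score these controls as she scores seedlings, using well-supported SNPs and at least 50 homozygous and 50 heterozygous maternal sites, then plot both match percentages by parent. If the sixth tree's own DNA scores low, it needs separate cutoffs, fitted at the fifth percentile with coverage tested as a predictor and an allowance for real clones scoring slightly below replicates. Seedlings resembling those replicates show no evidence of foreign alleles. If its DNA scores normally, the established threshold stands, and seedlings failing at both kinds of site are probably hybrids.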